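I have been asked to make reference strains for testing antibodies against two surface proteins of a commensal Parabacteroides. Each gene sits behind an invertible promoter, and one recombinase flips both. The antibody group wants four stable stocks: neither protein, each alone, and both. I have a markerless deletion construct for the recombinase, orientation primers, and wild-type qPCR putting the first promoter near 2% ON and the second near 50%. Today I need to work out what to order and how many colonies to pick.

My first thought is to delete the gene and sort the colonies, but deletion only preserves whatever each cell already had. If the switches are independent, each state with the first promoter ON has a frequency of 0.02 × 0.5 = 0.01. A 95% chance of finding a given state takes n = ln(0.05)/ln(1 − p) clones, or about 300. Those must be independent, and colonies from one integrant could all be alike.

I would do better to let one deletant start flipping again, then stop it a second time. Recombinase supplied from a plasmid can remove the native bias. So the key thing to order is a shuttle vector that replicates in this organism. An integrating vector will not do, since I have to get rid of the gene afterward.

I will confirm one markerless deletant, whatever its state, and introduce the vector carrying the intact recombinase behind a working promoter. After growth under selection, I will run orientation PCR beside the parent and wild type. I want both orientations well represented at both switches. Failing that, I will passage longer or change expression.

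Next I will grow several separate lines without antibiotic, plate them, and patch for sensitive colonies, continuing if few appear. I will type both promoters and use the first batch to estimate p. A state at 10% needs about 30 clones. I will restreak several independent isolates of each state.

Before handing them over, I need PCR showing that plasmid and recombinase are gone and that orientations survive passage. I will also sequence the switches, since repeat number may affect transcription, measure both transcripts in every state, and check settling before matching stocks by optical density.

The evidence for this comes from one Bacteroides recombinase, so my PCR before curing is the test of whether it transfers. A missing state or an incurable plasmid means allelic exchange. Continued flipping after curing would suggest a second recombinase.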